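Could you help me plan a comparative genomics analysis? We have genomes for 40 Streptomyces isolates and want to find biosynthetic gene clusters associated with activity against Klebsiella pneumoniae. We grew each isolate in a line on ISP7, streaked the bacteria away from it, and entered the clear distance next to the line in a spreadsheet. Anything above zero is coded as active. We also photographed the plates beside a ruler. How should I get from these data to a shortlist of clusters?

Verify the activity labels before comparing genomes. On ISP7, Klebsiella can grow against a Streptomyces colony and still be inhibited farther along. Your spreadsheet would code that producer as inactive, making a relevant cluster appear in both groups and weakening its association.

1. Reopen the photographs, starting with the zeros. Follow every streak to its end and compare it with a producer-free control on agar of the same type and age.
2. Repeat any assay that lacks even controls, even inoculation or a complete image. Swab a 0.5 McFarland suspension in the longest streaks that fit, about 2 cm apart, and mark both ends. Treat replicate control plates identically. Avoid pulling a small loop outward, since its fading deposit resembles inhibition.
3. Divide each streak into normal, reduced and absent growth, counting only reductions beyond the variation among controls. Measure the boundaries from the producer's edge. Each length is the outer distance minus the inner distance. Keep separate totals for complete and partial inhibition.
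4. Flag streaks that grow better near the producer, and note whether that growth is confluent or consists of separate colonies, which might be resistant variants. Retest with fresh inoculum, also swabbing in the opposite direction. True inhibition should stay at a similar distance, while depletion follows the stroke.
5. Recode the isolates. Reproducible inhibition anywhere counts as active. Only a streak matching its control throughout counts as inactive under these conditions. Leave unresolved isolates out for now.
6. Predict clusters with antiSMASH, group them into families, and compare each family's presence between the corrected groups, allowing for relatedness among isolates. Prioritize families associated with activity in several lineages, then follow up with dilution series of culture extracts.

Evidence for this growth pattern is limited, and its explanations are untested. Do not assume that isolates showing it share a compound or are especially potent.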